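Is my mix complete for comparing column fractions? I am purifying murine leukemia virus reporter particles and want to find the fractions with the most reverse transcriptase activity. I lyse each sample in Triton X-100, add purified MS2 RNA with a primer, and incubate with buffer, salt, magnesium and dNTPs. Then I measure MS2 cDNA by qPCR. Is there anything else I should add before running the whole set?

The usual first choice is your present mix with a standard curve, and that is right here. Extra ingredients matter when melittin-permeabilized MLV copies its own genome inside the core. That reaction can need millimolar ribonucleotides, such as 6.7 mM ATP or CTP, on top of IP6 and dNTPs. Your detergent releases the enzyme and you supply the template, so neither ribonucleotides nor IP6 is required. Run a dilution series of reverse transcriptase and a no-enzyme blank, keep the samples within the linear range, and rank your fractions.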